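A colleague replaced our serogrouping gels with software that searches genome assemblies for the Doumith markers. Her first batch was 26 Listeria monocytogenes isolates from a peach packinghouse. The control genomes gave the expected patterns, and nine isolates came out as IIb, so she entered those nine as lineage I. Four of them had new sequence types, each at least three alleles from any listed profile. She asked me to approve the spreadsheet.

I would hold those four entries. The software calls IIb from ORF2819, just as the bench assay does, and some lineage III strains carry that gene. Correct controls and a confirmatory gel would leave the mistake hidden, since the gene is really there. Lineage III can also be common in fruit packinghouses, which makes unfamiliar types from one worth a closer look.

Her assemblies can settle this. She should calculate core-genome MLST allele differences among the four isolates and references from lineages I through IV, then build a neighbor-joining tree. Each isolate takes the lineage of the references it clearly groups with. If that is III, she should enter III, keep IIb in its own column, and infer no serotype. Meanwhile, the entries should read "serogroup IIb from genome, novel ST, lineage unconfirmed (I or III possible)."

All four could still be lineage I, as most IIb isolates are, and the frequency of exceptions is poorly known. Her established sequence types of known lineage need no tree.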